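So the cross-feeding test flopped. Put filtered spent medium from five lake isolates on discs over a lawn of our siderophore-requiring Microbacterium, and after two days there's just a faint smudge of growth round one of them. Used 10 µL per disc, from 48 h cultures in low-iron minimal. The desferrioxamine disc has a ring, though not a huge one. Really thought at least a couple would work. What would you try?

I'd load much more material first. Ten microlitres of a 10 µM supernatant is only 0.1 nmol, and if pure desferrioxamine gives a modest ring, dilute spent medium could easily show nothing. That smudge may well be a real positive.

Freeze-dry 5 mL of each filtrate and redissolve it in 250 to 500 µL, or put 100 µL of neat filtrate into wells cut in the agar. C18 or XAD extraction avoids concentrating the salts, though it can miss very polar siderophores. Include uninoculated medium treated the same way, and a desferrioxamine dilution series, say 0.01 to 10 nmol, to show your detection limit.

Before setting up plates, run a liquid CAS assay on the filtrates against a medium blank. If the medium is rich in phosphate, which fades the dye, dilute both fivefold in water. Weak signals point to poor production, and 48 hours may be early for lake isolates, so sample again on days 4 and 7, using plastic flasks and a washed inoculum. If they stay weak, try glucose and succinate in parallel, plus another substrate if you can, since a good producer can look negative on one carbon source. A strong signal with no feeding even after concentration suggests a siderophore your Microbacterium can't use. Uptake is selective, so some of the five may be true negatives.

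You can also make the lawn more sensitive. Wash the indicator to remove carried-over siderophore, seed it thinly in soft agar and keep the plates for five to seven days, including the ones you already have. Make sure the agar contains some iron for the siderophore to deliver. Placing a test disc near the desferrioxamine disc is useful too, as a flattened ring on that side reveals an inhibitor or a chelator withholding iron.

If the filtrates still do nothing, spot the live isolates onto the lawn, or onto a 0.2 µm membrane laid over it, using an agar both partners grow on. Colonies supply siderophore continuously and can succeed where a single dose fails. It's so little work that I'd set that plate up alongside the next run.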